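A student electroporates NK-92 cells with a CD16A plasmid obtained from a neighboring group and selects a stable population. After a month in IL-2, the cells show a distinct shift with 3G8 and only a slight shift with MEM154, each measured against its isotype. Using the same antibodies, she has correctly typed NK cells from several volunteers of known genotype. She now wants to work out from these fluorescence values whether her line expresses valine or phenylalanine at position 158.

Define R as the geometric mean fluorescence with antibody divided by that with isotype. In a simple model, fluorescence is background B plus a signal proportional to receptor number N:

R ≈ 1 + kN/B.

Here k reflects binding and label brightness. For 3G8, k is substantial for both variants, though somewhat higher for V. For MEM154, it is much smaller for F.

On donor NK cells, N is large, so a low MEM154 ratio implies small k and hence F. On transfectants, N may be 10 to 100 times smaller, pushing R toward 1 even for V. A clear 3G8 shift can persist because that reagent has its own k. The volunteers therefore validate MEM154 only at high N. This explanation is probable but has not been directly tested.

She needs a measurement independent of N. She should sequence cDNA through residues 48 and 158, with parental and no-reverse-transcriptase controls, and leave the variant undetermined until then. MEM154 becomes supporting evidence only if sequenced V and F transfectants, matched for host, culture and approximate 3G8 signal, separate reproducibly.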